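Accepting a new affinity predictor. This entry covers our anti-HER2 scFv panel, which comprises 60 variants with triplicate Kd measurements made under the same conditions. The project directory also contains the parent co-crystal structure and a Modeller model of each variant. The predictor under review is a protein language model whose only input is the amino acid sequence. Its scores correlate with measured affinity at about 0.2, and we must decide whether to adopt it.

1. Establish what the predictor reads. A score computed from modeled coordinates is tested together with the software that produced them, and a poor result then calls for rebuilding with different software. This predictor reads sequence alone. The Modeller files never enter the calculation, so replacing them could not alter any prediction. Proceed with the standard evaluation.
2. Match every sequence to its measurement and check the score's sign convention, because bookkeeping mistakes can hide a real relationship.
3. Express affinities as ΔG = RT ln Kd, so that a few weak binders do not dominate the comparison.
4. Compare the replicate error with the spread of ΔG across the panel. A panel whose differences are mostly noise cannot reveal a good predictor.
5. Calculate Pearson and Spearman correlations, and resample variants with replacement to obtain confidence intervals. These show how much the result depends on the variants we happened to make.
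6. If the measurements are sound and agreement remains weak, decline the predictor for this project. The result fairly reflects its performance on our panel.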